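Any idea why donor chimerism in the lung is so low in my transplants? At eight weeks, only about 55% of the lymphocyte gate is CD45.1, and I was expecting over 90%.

My best bet is surviving host T cells, which resist irradiation and persist in lung. Split the gate by lineage, staining both CD45.1 and CD45.2, and compare with blood or spleen.

- If B cells and neutrophils exceed 90% donor but T cells and ILCs lag, the graft is fine. Wait until twelve weeks and report each lineage separately, as some resident cells will remain host.
- If all lineages are low, including in blood, suspect conditioning or injections. Uniformly low values call for checking dosimetry (typically two doses of 5 to 5.5 Gy for wild-type B6), while scattered failures suggest missed injections.
- If many events carry neither marker, debris or stromal cells are diluting the gate. Recalculate using live CD45-positive singlets, which is worth trying on existing files first.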